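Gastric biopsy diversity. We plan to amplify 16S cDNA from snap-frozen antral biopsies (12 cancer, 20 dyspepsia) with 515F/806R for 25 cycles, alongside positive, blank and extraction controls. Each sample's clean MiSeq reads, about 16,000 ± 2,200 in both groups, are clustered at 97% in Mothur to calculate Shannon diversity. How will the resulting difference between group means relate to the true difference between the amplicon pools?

Deeper sequencing reveals more rare taxa, so we should consider whether read depth could distort the comparison. That would require the groups to differ in depth, or the index to be still changing appreciably at the depth reached. Here both groups have about 16,000 reads per sample, with the same modest spread. Shannon diversity also weights each taxon by its abundance, so those rare enough to be missed contribute very little.

The downward bias is roughly the number of OTUs divided by twice the number of reads. For an illustrative 300 OTUs, that is about 0.01 natural-log units, and moving from 13,800 to 18,200 reads changes it by only about 0.003. Patients commonly differ by tenths of a unit or more, and most of this small bias cancels when one group mean is subtracted from the other.

The measured difference will therefore be an essentially unbiased estimate of the true difference in Shannon diversity between the amplicon pools, with read sampling adding only around a hundredth of a unit of error or less.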